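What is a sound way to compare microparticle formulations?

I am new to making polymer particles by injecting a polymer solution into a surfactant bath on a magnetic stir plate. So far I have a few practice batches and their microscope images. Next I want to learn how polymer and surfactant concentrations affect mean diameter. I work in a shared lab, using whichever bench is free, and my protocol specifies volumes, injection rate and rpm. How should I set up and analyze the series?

Reserve one stirrer for the entire series, or, if that is impossible, make every formulation on each stirrer you use. Moving between benches probably means changing models, and two models at identical settings can produce mean diameters that differ by roughly a third. That can exceed the effect of doubling an already adequate surfactant concentration. The droplets respond to the agitation actually delivered, which the rpm in your protocol does not fully specify.

1. Label your stirrer and record it for every batch. Fix the vessel, needle and bar as well. A longer bar can give smaller, more uniform particles, and a wider needle can enlarge them slightly.
2. Choose a reference recipe, prepare it three separate times, and measure at least 200 particles. Do this again whenever the hardware changes.
3. Tune speed and polymer concentration first. Expect diameter to fall roughly as 1/rpm over about 300 to 1500 rpm, and to rise with concentration.
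4. Try several surfactant levels and look at the surfaces, because too little can leave particles large and rough.
5. Analyze batch means. With two stirrers, fit log(mean diameter) = formulation + stirrer + interaction. Confirm that the formulation effect holds within each, and quote it separately if its size varies.
6. If two conditions end up on different stirrers, remake at least one on the other machine. Meanwhile, state that both factors changed, even if the trend agrees with theory.

Two arguments will tempt you to skip that last step. One is that the replicates agree, but replicates on one machine all carry the same offset. The other is that the speed error needed to explain the gap looks absurd, but speed may not be all that differs.

Little has been established about the cause or about which models differ, so rely on your reference recipe, run at your working speed and viscosity.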